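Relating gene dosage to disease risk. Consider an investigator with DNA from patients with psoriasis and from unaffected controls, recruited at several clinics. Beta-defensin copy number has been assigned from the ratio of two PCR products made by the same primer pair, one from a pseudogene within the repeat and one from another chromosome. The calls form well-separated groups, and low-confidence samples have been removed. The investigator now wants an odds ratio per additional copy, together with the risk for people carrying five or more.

The regression should wait until the counts have been checked at independent sites. A single primer pair counts amplifiable copies, and pseudogenes accumulate poorly catalogued variants that can block priming. A five-copy carrier may therefore read as a flawless four and cross the risk threshold. Such errors can distort a real association, or create a false one if the variant is commoner in one group, for example through ancestry. Confidence filtering offers no protection.

First, retype cases and controls, including well-clustered samples, at several sites, preferably in functional genes. Use multiplex ligation-dependent probe amplification or about three paralog ratio tests with non-overlapping primers and different references. This step matters most, since agreement largely removes the concern.

Second, tabulate the signed differences between assays. A subset reading one lower in one assay suggests dropout and should be investigated before averaging. Loss of one reference copy would in principle double the ratio.

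Third, amplify discordant samples with flanking primers, then clone and sequence. About one in N target clones should carry the variant when there are N copies, so high counts need many more clones. Verify that variant clones fail under assay conditions and normal clones amplify.

Fourth, estimate q, the missed copies divided by total copies, separately for cases and controls. Rates from other primers or populations may not transfer. With randomly distributed variants, the probability of undercounting is 1 − (1 − q)^N. A hypothetical q of 0.02 affects about 10% of five-copy carriers.

Fifth, label unconfirmed values "Copies detected by single-locus paralog ratio test", with a footnote that they lack independent confirmation and that primer-site variants can cause undercounting, usually by one copy. Never raise individual calls without evidence.

Finally, compare the control distribution with multi-marker results from similar populations, and inspect the rejected calls, which may be concentrated at high counts. Then fit the model to confirmed counts. An odds ratio based on the original calls must be described as applying to detected copies.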